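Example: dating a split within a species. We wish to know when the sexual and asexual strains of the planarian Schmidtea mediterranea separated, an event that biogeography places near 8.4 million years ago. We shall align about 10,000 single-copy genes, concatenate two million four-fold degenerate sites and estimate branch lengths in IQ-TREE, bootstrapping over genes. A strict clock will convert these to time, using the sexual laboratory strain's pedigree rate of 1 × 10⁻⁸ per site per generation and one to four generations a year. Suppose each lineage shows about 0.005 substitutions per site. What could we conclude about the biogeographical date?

I get 500,000 generations by dividing 0.005 by 10⁻⁸, which means 125,000 to 500,000 years. Reaching 8.4 million would require a yearly rate about 17 to 67 times lower.

Could the calibration be that far out? I am applying a laboratory rate to wild animals, which may breed more slowly, and weak selection may remove some synonymous changes. I can imagine a severalfold error, which bootstrapping would not reveal. But agreement needs about 17 years per generation, or a mutation rate of 6 × 10⁻¹⁰ with annual breeding. Even halving the rate and allowing three years per generation gives only three million years.

What about the asexual strain? It reproduces by fission and inherits mutations through neoblasts, so I cannot assume it shares the sexual rate, and equal branches might merely reflect midpoint rooting. Yet if it had accumulated no mutations and all 0.01 belonged to the sexual branch, the date would only double, to a million years at most.

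I also wonder about ancestral polymorphism, since genes diverge before populations do. That error does not cancel, but correcting it makes the split younger and widens the gap.

I would conclude that these strains last shared ancestry roughly a few hundred thousand years ago, and that 8.4 million years is very unlikely to date their final separation. The geological event may be correctly dated, but later dispersal or gene flow best explains their similarity.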